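A thousand bases of flanking DNA customarily accompany each side of the genes used to train gene-finding software. That margin can make one program markedly worse at locating coding segments while barely affecting its rival, so identical training files handicap them unequally.

Likewise, the repair enzyme APE1 barely cuts damaged DNA sites carrying an attached peptide in its standard buffer. They look resistant beside ordinary sites, yet are slowly cut with less magnesium and slight acidity.

Neither effect is explained, but in both a default makes one contender look worse than it is.

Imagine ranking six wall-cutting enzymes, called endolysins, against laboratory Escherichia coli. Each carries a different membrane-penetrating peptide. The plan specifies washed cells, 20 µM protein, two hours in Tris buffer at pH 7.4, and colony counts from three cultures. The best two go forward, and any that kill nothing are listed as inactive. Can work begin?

Again, unlike contenders share an inherited setting, which may suit them unequally. The buffer is this screen's flanking margin, and an "inactive" enzyme could be its "resistant" DNA.

That remains a suspicion for E. coli. Against Salmonella, however, a fusion can fail in salt-free Tris at pH 7.4 yet kill at pH 8.0, or in HEPES buffer at 7.4, for unknown reasons. Before ranking, test all six in both buffers, at 20 mM and both pH values. Count survivors at intervals up to 12 hours against matched enzyme-free controls.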